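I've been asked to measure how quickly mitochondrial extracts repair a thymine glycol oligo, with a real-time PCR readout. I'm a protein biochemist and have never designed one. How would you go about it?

I'd incubate a lesion-containing duplex with extract, then measure the repaired strand by qPCR. Polymerases partly bypass thymine glycol, so have one primer cover the lesion and end one nucleotide past it, with its penultimate base an A opposite the damage. It extends poorly on unrepaired DNA, probably because the end behaves like a mismatch. Use non-proofreading Taq, since a proofreader can trim that end and erase most of the difference.

- Order a purified strand of about 100 nucleotides with one central lesion, plus an undamaged version. Protect the ends with phosphorothioates.

- Keep the complementary strand from amplifying, or it will swamp the signal. Use a 40 to 50 nucleotide complement spanning the lesion but not the other primer's site, with a blocked 3′ end, annealed in 1.5-fold excess.

- Start with 10 nM duplex and 10 to 20 µg extract in 50 µL at 37°C. Use 40 mM HEPES at pH 7.6, 60 mM KCl, 5 mM magnesium chloride, 1 mM DTT, 2 mM ATP and 20 µM of each dNTP.

- Sample at 0, 5, 15, 30, 60 and 120 minutes into excess EDTA. Treat with proteinase K and purify with an oligo cleanup kit.

- Run SYBR qPCR in triplicate with 300 nM primers, cycling between 95°C for 10 seconds and 60°C for 30 seconds. Dilute until the undamaged control crosses threshold around cycle 15 to 20.

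Calibrate with mixtures containing 0, 1, 5, 25 and 100% undamaged duplex, processed identically. Take the initial slope as fmol repaired per minute per mg, and check that it scales with protein. Run undamaged duplex through the time course to correct for degradation, and include heat-inactivated extract and no-template controls. Protease-treat intact mitochondria and blot for nuclear markers, since nuclear enzymes can supply the activity.

Before using extract, check that damaged and undamaged substrates differ by at least five cycles, about 3% background. The best position may vary with sequence, so try primers ending from one base before to two past the lesion. If you need lower background, cut unrepaired molecules with Endonuclease III after cleanup. Handle concentrated oligos away from your PCR bench.

If nucleases destroy the single-stranded arms, use a full duplex with a strand-specific readout. If you only need incision rates, or see no complete repair, a fluorescent oligo on a denaturing gel is simpler and shows the intermediates.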